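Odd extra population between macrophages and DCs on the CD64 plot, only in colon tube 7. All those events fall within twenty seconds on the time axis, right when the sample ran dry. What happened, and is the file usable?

The tube ran dry and the cytometer drew in air, so the extra population is almost certainly an artefact. Bubbles disturb the stream and the timing between lasers, which gives ordinary cells the wrong signals. Macrophages that lose some of their CD64 signal will land between your two real populations. A real cell type would appear throughout the acquisition.

The file is very likely usable. Plot time against CD64, scatter and one bright channel from each laser, then draw a time gate around the stable stretch, ending a few seconds before the first drift or change in event rate. Put this at the top of the hierarchy so that it removes everything recorded during the disturbance. If you topped up and carried on, keep the later events only if their signals return to the earlier baseline.

After gating, the extra population should be gone, and the macrophages and DCs should sit where they do in the other colon tubes. Check that enough cells remain in your smallest subset: 100 events gives about 10% counting error, and 400 gives about 5%. If too few survive, report only the larger populations for that mouse.

Frequencies from the clean stretch are fine. Absolute counts based on beads also hold if you take both beads and cells from the same time gate. Counts based on acquired volume need recalculating for the retained interval, or you can multiply the clean frequencies by an independent cell count. Keep the original file, note the exclusion and apply the same time check to every sample.

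Have a quick look at tube 8 as well, since trapped air can affect the start of the next acquisition. Next time, resuspend in a little more buffer and set a stopping time or volume that leaves about 50 µl behind. If a tube does run dry, stop recording, prime or purge the flow cell, and confirm stable signals with beads or spare cells before continuing.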